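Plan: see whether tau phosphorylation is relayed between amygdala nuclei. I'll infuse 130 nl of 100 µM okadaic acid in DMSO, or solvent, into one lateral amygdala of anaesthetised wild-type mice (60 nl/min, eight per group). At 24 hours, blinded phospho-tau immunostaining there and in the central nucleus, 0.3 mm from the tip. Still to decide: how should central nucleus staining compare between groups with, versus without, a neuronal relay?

I need the inhibitor to stay in the lateral amygdala, so I'll start with whether it can. Inferring connections from a focal injection comes from tracer work, and tau spreading experiments borrow that logic using bulky aggregates or locally expressed protein. It relies on the injected material being retained near the tip. Okadaic acid is a small, membrane-permeant molecule, delivered here in DMSO, so I can't assume that.

A volume of 130 nl makes a sphere of roughly 0.3 mm radius, or over 0.5 mm if confined to extracellular space. The infusion itself can therefore reach the central nucleus, before 24 hours of diffusion. Could dilution or binding rescue the design? The dose is 13 pmol, which spread through a sphere of 1 mm radius still averages roughly 3 µM. That is far above the nanomolar concentrations that inhibit PP2A, and tissue binding is unlikely to mop it all up within 0.3 mm. Solvent controls account for injection damage but cannot reveal this direct action.

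I therefore expect central nucleus phospho-tau to be higher than in solvent controls with or without a relay. A relay might add staining, but I have no way to separate its contribution here. To test it, I'd compare a connected region several millimetres away with an equally distant, poorly connected one, measure okadaic acid or PP2A activity in both, and interrupt the pathway. For these two neighbouring nuclei, I'd switch to genetic PP2A inhibition restricted to lateral amygdala neurons.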